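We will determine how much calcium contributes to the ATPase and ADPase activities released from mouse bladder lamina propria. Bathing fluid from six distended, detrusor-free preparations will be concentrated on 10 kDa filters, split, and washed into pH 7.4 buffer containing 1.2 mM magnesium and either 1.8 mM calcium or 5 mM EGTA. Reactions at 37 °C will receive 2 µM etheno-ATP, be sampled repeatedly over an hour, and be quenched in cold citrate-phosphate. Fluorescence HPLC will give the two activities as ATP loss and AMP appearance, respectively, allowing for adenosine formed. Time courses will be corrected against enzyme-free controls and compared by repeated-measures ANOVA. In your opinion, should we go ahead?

The first thing to weigh is whether EGTA changes more than calcium. It binds magnesium weakly at pH 7.4, leaving roughly 0.8 to 1 mM free, which should be ample for 2 µM nucleotide. It also binds zinc tightly, and both ENPP enzymes and alkaline phosphatase need catalytic zinc. If these contribute to your bathing fluid, some inhibition could be wrongly assigned to calcium. The same applies to the zinc-dependent 5′-nucleotidase, although counting adenosine with AMP largely covers that step.

The handling is less troubling. The enzymes should be retained by a 10 kDa membrane, and both arms undergo the same washing. Cold, acidic citrate-phosphate should suppress activity in either buffer, while enzyme-free controls cover chemical hydrolysis. The etheno label may alter absolute rates, but it is common to both arms.

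The larger difficulty is treating AMP appearance as ADPase activity. The only ADP available is what the ATPase makes. If calcium removal slows that step, AMP will appear more slowly even with an entirely unaffected ADPase. At these concentrations, ADP hydrolysis is probably well below saturation and will closely follow its supply. In addition, ENPPs convert ATP directly to AMP, and NTPDase1 can remove both phosphates while releasing little ADP. Allowing for adenosine corrects neither problem, and the time courses are unlikely to separate these routes reliably.

I would go ahead with two changes. Run parallel reactions starting with 2 µM etheno-ADP in both buffers, taking its initial rate of loss as ADPase activity. Also return calcium to an EGTA-treated aliquot, restoring 1.8 mM free calcium and correcting the pH for the protons released. Recovery would support calcium dependence, whereas persistent inhibition would suggest zinc loss or irreversible inactivation. I am confident that the separate substrate is needed, and less sure how much zinc removal will matter.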